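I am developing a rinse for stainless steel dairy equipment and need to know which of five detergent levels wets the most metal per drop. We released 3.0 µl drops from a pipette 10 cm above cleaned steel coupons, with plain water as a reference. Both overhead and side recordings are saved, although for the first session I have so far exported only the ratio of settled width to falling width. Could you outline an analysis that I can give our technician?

Have your technician rank the rinses by the area of steel wetted. A pipetted detergent drop may contain bubbles, particularly at higher detergent levels, and so look larger in flight than its liquid volume warrants. Dividing by that width can make a better rinse appear worse. A drop that is one-quarter air loses roughly a tenth of its score for the same footprint, however many replicates you run.

1. Confirm that all compared drops share the same liquid volume and release height.
2. Convert volume to diameter with Dₗ = (6V/π)^(1/3). Since 1 µl is 1 mm³, your drops give 1.789 mm.
3. Examine each falling drop for bubbles and measure its diameter, D₀. Mark those that exceed Dₗ by more than the scatter of the water drops. Their estimated air fraction is 1 − (Dₗ/D₀)³.
4. Choose one time by which all patches have settled, and outline the wet area A in the overhead recordings.
5. Remeasure the first session in the same way. If an overhead view is unusable, multiply the ratio by that particular drop's D₀ to recover its width D, and use A = πD²/4 for a round patch. Multiplying by 1.789 mm would leave the bias in place.
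6. Rank by A and tabulate the improvement between neighbouring levels, because extra detergent may add little. Use √(4A/π)/Dₗ if you want a normalised figure.
7. Graph D₀, bubble frequency, A and the old ratio against detergent level. Distrust the ratio if it drops as D₀ climbs. If drops are too large but look clear, weigh a batch to test the pipette.
8. Redo the ranking without bubbly drops, which can burst into films and cover more surface.

The bubble observations behind this advice are qualitative and concern one surfactant on one kind of leaf, so step 3 is your test of whether they apply. If D₀ and Dₗ agree, your original ratio is sound. Check separately that the ranking holds with your spray equipment.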